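How far does a negative result travel? I've been reading about a compound that blocks fatty acid synthesis in fungi. Against Cryptococcus it looks inactive in room air, but it inhibits growth in the 5% carbon dioxide typical of tissue. Membrane changes caused by the gas may be why.

Then there's Trichoderma, a mould grown for its enzymes. Variants with improved metabolism can be indistinguishable from the parent as germlings, yet be picked out after days of induced secretion. Probably metabolism only limits them under load. Neither negative extends beyond the undemanding conditions that produced it.

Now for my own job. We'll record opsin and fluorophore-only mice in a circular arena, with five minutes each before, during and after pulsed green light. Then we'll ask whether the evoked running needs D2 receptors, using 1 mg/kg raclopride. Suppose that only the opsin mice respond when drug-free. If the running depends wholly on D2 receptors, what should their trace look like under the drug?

I want to answer "flat", but that exports a negative result from an unchallenged animal to a challenged one, where different things may limit the outcome. My undrugged controls are the plate in air, or the germlings. Raclopride supplies the missing condition, and light delivery is the factor I'd have dismissed too soon.

Fungi can't tell me which way a mouse will respond. It happens that raclopride can leave opsin-free mice moving more while the laser is on, conceivably because it rouses them. The evidence is limited to one dose and rig. Still, even complete blockade might give me a low baseline with a bump, which I could misread as D2 independence.

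So the prediction I can defend is that drugged opsin mice will rise no more than drugged controls. I'll run both groups with vehicle and raclopride, at equal power and prior exposure, and calculate light-on minus baseline distance per minute. Only a reliably larger rise in the drugged opsin group will count as a surviving response.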